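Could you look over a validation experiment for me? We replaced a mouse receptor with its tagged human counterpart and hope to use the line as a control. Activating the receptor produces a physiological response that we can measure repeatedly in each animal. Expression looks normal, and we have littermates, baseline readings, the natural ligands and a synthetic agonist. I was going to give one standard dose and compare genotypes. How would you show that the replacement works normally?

Agonist responses level off, so receptors with quite different sensitivities can give identical readings when ligand is plentiful. Standard doses are chosen for strong effects and tend to sit on that plateau, even for natural ligands.

Pick an agonist that mice actually produce. Titrate it in wild types in three- to fivefold steps to find the smallest reliable dose. Then give both genotypes vehicle, that dose, and fivefold more of the same compound. For scale, intracerebroventricular α-MSH can expose weak human MC4R signaling around 40 pmol yet miss it around 200 pmol. Those figures are tentative, and your receptor needs its own titration.

Normalize to each animal's baseline and test the genotype-by-dose interaction. A gap at the lower dose alone points to lost potency. Failure at both calls for your synthetic agonist and trafficking checks. Raise the lower dose if littermates don't respond, and reduce it if all responses are maximal.

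Also compare concentration-response curves in cells at matched expression, ideally measuring G protein activation directly. Include the untagged human receptor, because your tag could contribute.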